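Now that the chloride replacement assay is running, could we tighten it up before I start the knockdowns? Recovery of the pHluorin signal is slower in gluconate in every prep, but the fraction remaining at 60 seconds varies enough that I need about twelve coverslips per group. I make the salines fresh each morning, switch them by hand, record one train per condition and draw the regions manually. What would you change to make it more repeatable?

I would first replace the single train with two or three per condition, and use each coverslip's gluconate minus control difference as the result. Try 100 pulses at 10 Hz, about three minutes apart, discarding an initial conditioning train and finishing with a washout. Check that any gluconate tail doesn't accumulate. Normalise each response to its own peak and average over 55 to 65 seconds.

Next, control temperature and exchange. Recovery is temperature sensitive, so hold the bath within half a degree, measured beside the cells. Use timed valves with matched flows, or a timer if switching manually, and check exchange with dye. Make both salines from large batches of concentrated stocks, matching pH, osmolality and free calcium, since gluconate binds calcium.

Also fit the decay with a free plateau, since your 60 second value mixes speed and endpoint. In low chloride, trapped buffer can limit how far glutamatergic vesicles acidify. If gluconate levels off above baseline, try 5 mM HEPES in both salines, or methanesulfonate as the substitute, before settling on a recipe.

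Automate the regions by correcting drift and placing fixed circles, about 2 µm across, on the control response's difference image. Keep those regions throughout and set exclusion rules beforehand. Try this on existing recordings first, as it costs no cells.

Those recordings will also show whether the scatter lies mainly within or between preps. If between, use more preps with fewer coverslips each, at a fixed culture age. Either way, interleave knockdowns with sister controls, analyse blind and treat the prep as your biological replicate. Pilot the changes on two preps before cutting your numbers.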